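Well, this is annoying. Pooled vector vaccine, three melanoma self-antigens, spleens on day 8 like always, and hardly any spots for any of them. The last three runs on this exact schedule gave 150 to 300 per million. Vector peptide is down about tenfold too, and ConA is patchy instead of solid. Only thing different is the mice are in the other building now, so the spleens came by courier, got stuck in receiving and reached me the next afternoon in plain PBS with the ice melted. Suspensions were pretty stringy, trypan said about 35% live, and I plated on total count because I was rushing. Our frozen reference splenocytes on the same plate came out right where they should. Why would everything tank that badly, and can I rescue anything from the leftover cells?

The spleens died in transit. A day in warming PBS kills cells, and the strings were their DNA. Plating on total count gave you about a third of the intended live cells, and stressed survivors respond poorly, which explains the rest. Your reference cells clear the assay.

You might rescue a qualitative answer, but not numbers comparable with earlier runs. If the leftovers are still viable, try today:

1. Treat with DNase I at about 100 micrograms per mL for 15 minutes in EDTA-free medium, then wash and filter.
2. Remove dead cells with a magnetic kit or density gradient.
3. Rest for two hours in complete medium and recount.
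4. Plate on live count with vector peptide, ConA and reference cells, pooling the self-antigen peptides if cells are scarce.

If ConA is still patchy, stop. Even with good controls, a negative self-antigen result won't be trustworthy, so record this as a shipping failure and repeat.

Next time, carry the spleens over yourself in cold RPMI with 10% serum and process within a few hours. Otherwise, have someone prepare and freeze the cells there. Aim for at least 80% viability before plating.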